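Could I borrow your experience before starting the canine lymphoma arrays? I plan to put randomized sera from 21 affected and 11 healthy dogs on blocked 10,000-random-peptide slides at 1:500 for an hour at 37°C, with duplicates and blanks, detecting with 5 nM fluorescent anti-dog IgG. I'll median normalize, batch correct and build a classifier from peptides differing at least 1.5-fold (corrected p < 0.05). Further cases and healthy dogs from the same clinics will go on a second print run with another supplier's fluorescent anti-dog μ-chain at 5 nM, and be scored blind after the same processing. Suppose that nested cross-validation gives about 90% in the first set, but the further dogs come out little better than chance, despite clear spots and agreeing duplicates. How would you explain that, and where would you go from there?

The likeliest explanation is that you trained on IgG and tested on IgM. An anti-μ-chain secondary detects IgM, so the second set measures a different antibody population. IgM tends to bind broadly and with low affinity, and there is little reason for it to favour the peptides that separated your dogs by IgG. It would still give clear spots and agreeing duplicates.

Could the new print run or supplier be enough on its own? Those can shift brightness and spoil some spots, but with the same sequences and isotype I'd expect much of a strong pattern to survive processing. No normalization can recover IgG binding that you never measured. So this failure wouldn't tell you whether the 90% holds up.

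I'd rerun the further sera on fresh slides with the original anti-IgG, ideally the same lot, keeping the classifier fixed and the scoring blind. Include a few training sera to compare print runs. If those reproduce their old profiles and the new dogs still score near chance, the signature doesn't generalize.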